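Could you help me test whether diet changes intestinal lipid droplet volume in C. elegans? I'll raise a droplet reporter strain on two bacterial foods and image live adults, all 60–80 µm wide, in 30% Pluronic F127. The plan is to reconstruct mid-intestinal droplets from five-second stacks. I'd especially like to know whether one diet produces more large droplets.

Secure the worms before comparing volumes. An adult in set F127 travels roughly 100 µm in five seconds, which can stretch or duplicate droplets in a reconstruction. With 40 µm spacers, expect about 25 µm. Use 30 µm spacers with the gel, leaving a moving nose but only 1–2 µm of mid-body and tail motion.

Prepare 30% w/v F127 with 30 µm polystyrene beads at 4°C. Surround a 10 µL buffer drop containing the worms with it, and coat the coverslip too. Press evenly onto a bead monolayer within two minutes, let it set at room temperature, and image for around ten minutes.

How well gel holds worms differs from lab to lab, so begin with short time-lapses from each diet, both compressed and uncompressed. Internal structures can still shift a few microns, making it important to track actual droplets and compare their displacement per stack with the smallest ones you want to size.

Then mount both groups identically and compare each animal's count of large droplets across the two diets.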